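FM4-64 is meant to outline the yeast vacuole, the cell's digestive compartment, by travelling there from the surface. Half an hour suffices in growing cells, but as growth stops the trip takes hours, for unknown reasons. Imaged on the usual schedule, dye in transit can resemble a fragmented vacuole.

Leaves engineered to make the plastic PHB mislead similarly. When fluorescent reporters peak, at three to five days, working constructs can look dead, probably because polymer builds slowly. It is measurable by day thirteen, with a second infiltration. In both cases, something quick has set the clock for something slow.

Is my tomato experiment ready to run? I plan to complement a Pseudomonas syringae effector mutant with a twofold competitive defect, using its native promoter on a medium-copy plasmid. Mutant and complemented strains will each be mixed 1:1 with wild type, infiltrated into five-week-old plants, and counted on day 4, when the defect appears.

I too am timing one process by another, so slowness would register as failure. The defect is my reporter and rescue is my polymer, and I could wrongly clear the gene of responsibility. In bean, plasmid rescue can be absent at day 4, partial at best at day 7, and apparently complete at day 14, perhaps because dosage or expression is altered. That evidence is thin, and for tomato it is only grounds for suspicion.

So, not ready. I need no second infiltration, but I do need a wild-type growth curve in tomato. I'll harvest during rapid growth, at the start of the plateau and well into it, naming the last as primary now. Both competitions get sampled each time, and I'll judge rescue at that late harvest, provided the mutant is still behind.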